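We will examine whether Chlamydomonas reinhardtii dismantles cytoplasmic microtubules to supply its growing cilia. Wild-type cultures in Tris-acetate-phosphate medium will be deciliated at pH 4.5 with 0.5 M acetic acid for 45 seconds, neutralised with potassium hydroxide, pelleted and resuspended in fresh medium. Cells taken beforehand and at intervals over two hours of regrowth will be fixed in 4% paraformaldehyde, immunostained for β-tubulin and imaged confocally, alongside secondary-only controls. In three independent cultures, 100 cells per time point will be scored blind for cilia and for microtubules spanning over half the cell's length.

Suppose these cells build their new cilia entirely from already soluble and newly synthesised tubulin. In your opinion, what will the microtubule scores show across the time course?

Your supposition removes any need for cilia to draw on cytoplasmic microtubules, but the scores would stay flat only if deciliation itself left those microtubules alone. Acetic acid crosses membranes in its protonated form, acidifies the cytoplasm and triggers the calcium rise that causes shedding. Those changes reach beyond the ciliary base, and both acidification and elevated calcium can destabilise microtubules.

Although 45 seconds is brief, these microtubules are dynamic and only several micrometres long. They need only shorten below half the cell's length to change your score, so I would expect a substantial effect. Neither the untreated starting sample nor the secondary-only control separates this from tubulin recruitment.

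Most likely, the fraction of cells with long microtubules will fall sharply in the earliest samples, then recover over roughly tens of minutes to an hour as cilia regrow. That would look like dismantling to supply cilia, even though none was required.

To distinguish the two, deciliate a parallel culture by mechanical shearing, and acid-shock a shedding-defective mutant such as fa1. Microtubule loss in the mutant despite retained cilia, together with regrowth after shearing with microtubules intact, would identify the dip as an effect of the shock.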